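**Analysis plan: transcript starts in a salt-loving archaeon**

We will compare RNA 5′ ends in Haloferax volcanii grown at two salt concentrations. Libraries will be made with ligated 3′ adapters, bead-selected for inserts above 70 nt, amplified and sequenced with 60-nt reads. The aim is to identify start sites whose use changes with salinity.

Short inserts can survive size selection, as they do in gel-cut, random-primed bacterial libraries, and full-length alignment loses their 5′ ends. Whether our preparation behaves similarly is unknown, so we will search raw reads for 3′ adapter.

If adapter is rare and nearly everything aligns, we will align normally. If it is common, we will first try trimming it, retaining lengths that map clearly more often than shuffled reads. Since loci can differ in insert length, we will count 5′ positions by strand and compare salinities separately at each retained length.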